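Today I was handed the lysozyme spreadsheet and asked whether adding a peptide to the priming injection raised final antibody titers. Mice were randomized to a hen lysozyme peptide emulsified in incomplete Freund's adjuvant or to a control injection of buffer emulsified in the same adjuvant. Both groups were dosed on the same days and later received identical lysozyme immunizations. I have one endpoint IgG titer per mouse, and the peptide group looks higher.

A difference in titers can come from the comparison group falling. That is a worry when controls receive an unrelated peptide, which, on limited evidence, can lower the later response about threefold while seeming inert. Our controls received only buffer in adjuvant, so there is no control peptide to suppress anything, and I already have the right baseline.

I will run the usual t test on log10 titers and back-transform the difference and its confidence interval. If that interval lies above one, I will report that adding this peptide raised the response.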